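Dear student,

Seeing weak fragment signals in a mass spectrometer, you might hastily call a peptide hard to detect. Yet if its charge outnumbers its basic residues, the usual collisions may just be too violent. A spare proton probably makes it fragile, and a gentler setting can strengthen the signal.

Pectate lyases, which digest plant cell walls, get misjudged too. Some prefer acid and others alkali, so injecting them all into leaves in one buffer can make a powerful enzyme seem feeble. Each time, the candidate is blamed for the conditions.

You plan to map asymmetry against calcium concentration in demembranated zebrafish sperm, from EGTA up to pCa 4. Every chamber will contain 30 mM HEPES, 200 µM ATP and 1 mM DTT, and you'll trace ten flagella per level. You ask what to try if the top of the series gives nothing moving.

Your series holds the recipe constant while changing something that may alter which recipe works. Samples pushed furthest from their preferred conditions then look least capable. For collision energy or acidity, read ATP. You could lose the end of your curve and report an arrest threshold that holds only for your mixture.

From limited evidence, and with no explanation yet, we know that zebrafish sperm given more ATP beat faster but reactivate less often. At pCa 4, 150–200 µM can halt them entirely. So drop to 50 µM first, with 50 µM ADP to even out frequencies, and compare 100, 150 and 200 µM at both ends of your series. The enzymes can each have their own buffer, but your curve needs calcium to be the only variable. Choose the ATP level with the most steadily beating cells at pCa 4, and keep it throughout.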